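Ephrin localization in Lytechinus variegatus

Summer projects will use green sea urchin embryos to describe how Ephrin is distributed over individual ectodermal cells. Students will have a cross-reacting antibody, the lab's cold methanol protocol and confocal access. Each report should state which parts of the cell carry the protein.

Compare methanol with cytoskeleton-stabilizing PEM fixative before assigning a location. In Strongylocentrotus purpuratus, PEM shows most dorsal Ephrin staining on basal threads that, on limited evidence, routine fixatives miss despite staining the correct tissue. This is not established for Lytechinus.

1. Divide one batch between the fixatives, so that only fixation differs. Use an established urchin recipe; 20 minutes in modified PEM works in purpuratus.
2. Stain for Ephrin and add phalloidin to check threads for actin.
3. Image basal surfaces and adjoining blastocoel identically, for a fair comparison.
4. Adopt PEM if it alone shows Ephrin-positive threads. Retain methanol if both do.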